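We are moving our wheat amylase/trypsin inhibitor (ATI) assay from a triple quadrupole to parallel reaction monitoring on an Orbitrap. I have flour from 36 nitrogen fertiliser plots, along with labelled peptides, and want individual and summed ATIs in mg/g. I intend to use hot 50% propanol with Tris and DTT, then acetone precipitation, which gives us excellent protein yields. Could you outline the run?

Change the extraction first, because mild ammonium bicarbonate will probably give more ATI. Your workflow tends to under-recover 0.19, 0.53 and the amylase/subtilisin inhibitor WASI, with no compensating gain in CM types. ATIs are only a few percent of flour protein, so bulk yield hides the shortfall. Neither an Orbitrap nor labelled peptides can restore lost protein.

1. Extract 50 mg flour twice with 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8, for 30 minutes at room temperature.
2. Vacuum-dry the pooled supernatants, redissolve in equal volumes of Tris (pH 8.5) and 1-propanol, and add your standards.
3. Reduce, alkylate, dry and digest overnight with trypsin.
4. Check your inclusion list manually for shared peptides, especially between 0.19 and 0.53.
5. Calculate mg/g as nanomoles in the whole extract times mass in kDa, divided by milligrams of flour. Report ATI per total protein too, since nitrogen changes protein content.

Laboratories disagree on the extraction ranking, so first prepare replicate high- and low-nitrogen flours both ways and compare each inhibitor.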